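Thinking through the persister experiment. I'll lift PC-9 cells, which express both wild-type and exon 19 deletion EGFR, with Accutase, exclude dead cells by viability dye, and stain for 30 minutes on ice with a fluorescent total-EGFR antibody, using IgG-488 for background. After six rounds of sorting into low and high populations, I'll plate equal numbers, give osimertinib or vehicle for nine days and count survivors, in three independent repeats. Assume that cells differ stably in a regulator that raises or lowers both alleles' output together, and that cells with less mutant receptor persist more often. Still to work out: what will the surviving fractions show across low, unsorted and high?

My first question is what the antibody actually selects, since it cannot distinguish wild-type from mutant EGFR. If wild-type receptor varied independently and dominated the signal, I could get well-separated populations with identical amounts of drug target. But the assumed regulator moves both alleles together, so total staining reports mutant abundance too. Six rounds should enrich that stable difference over transient variation from cell size or staining.

Next I wonder what else the antibody does. Binding can block ligand or promote receptor internalisation, and the high cells carry more of it. Thirty minutes on ice allows little trafficking, however, and after warming the bound antibody is cleared and diluted by receptor turnover and division. Mutant EGFR also signals largely without ligand. To reverse the ranking, a single washed-off stain would have to outweigh an inherited difference across nine days of treatment, which seems unlikely.

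Then I consider the handling. Accutase could trim some surface protein, but it is relatively gentle and acts on the whole suspension before sorting, so it should preserve the order of brightness. The control IgG only defines background, and the viability dye keeps damaged cells out of the low gate. Sorting stress could reduce attachment, but the low and high populations share it, and each population's vehicle wells account for most plating differences. Those wells need to stay subconfluent for a nine-day comparison to be meaningful.

I expect the surviving fraction to be highest in the EGFR-low population, intermediate in unsorted cells and lowest in the EGFR-high population. Osimertinib should still eliminate most cells in all three, with the low sort enriched for persisters and the high sort depleted of them. The size of the gaps depends on how steeply persistence changes with mutant receptor level, so the unsorted value need not sit halfway between.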